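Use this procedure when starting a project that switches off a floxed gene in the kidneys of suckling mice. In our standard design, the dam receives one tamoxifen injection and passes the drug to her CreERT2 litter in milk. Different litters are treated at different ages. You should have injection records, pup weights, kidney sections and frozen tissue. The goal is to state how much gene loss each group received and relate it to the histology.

Most people first measure one early group and extend the result to the others, perhaps adjusting for weight. This can overstate measured late deletion tenfold or more. For kidney Pkd1, expect roughly a quarter of alleles around day 2, under a tenth a few days later and about 1% after the first week. The evidence is limited and the cause unknown, so recalibrate for your allele and regimen.

1. Pilot every induction day and dose at the target locus, because a Rosa26 reporter may not track it. For substantial deletion, choose day 1 or 2. Expect dose increases to reach a plateau.
2. Sample several litters, because litter effects can dominate. Use Cre-positive flox/+ littermates if affected pups carry a rearranged null allele that distorts copy counts.
3. Run duplex droplet digital PCR with amplicons inside and outside the floxed region, using about 100 ng DNA per 25 µL. Percent deletion is 200 × (1 − R/R0), with R the inside/outside ratio and R0 the wild-type ratio. Substitute 100 for 200 in flox/flox animals, since both alleles can recombine.
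4. Establish noise with undeleted controls, because a ratio standard deviation of 0.02 equals four percentage points in heterozygotes. Record results within the noise as upper bounds that assume no excised DNA remains.
5. Confirm every induction age with a calibrated recombined-junction assay. Excised DNA can survive as circles, which the inside amplicon counts as intact. The size of this bias is unknown.
6. Design for 1% or less after the first week. At 1%, 100 ng of heterozygous DNA supplies about 170 deleted copies. Merge wells to reach at least 100 junction positives, which gives about 10% counting error.
7. Include day 2 and uninduced samples to check detection and background. Establish comparable deletion before crediting milder histology to developmental stage, because fewer deleted cells could also explain it.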